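Many procedures work best at moderate intensity and deteriorate when forced.

Blood is spun to remove platelets, which inflate measurements of the plasma lipid sphingosine 1-phosphate. A moderate spin brings the reading down. A longer, harder one nudges it up again, possibly because tightly packed red cells release their own supply.

Engineered microbes can turn an acid into an alcohol by way of an aldehyde. Leftover acid suggests that a faster aldehyde-making enzyme is needed, yet a slow one can give more alcohol in a fermenter, possibly by sparing cells aldehyde damage. In both cases, the obvious escalation overshoots.

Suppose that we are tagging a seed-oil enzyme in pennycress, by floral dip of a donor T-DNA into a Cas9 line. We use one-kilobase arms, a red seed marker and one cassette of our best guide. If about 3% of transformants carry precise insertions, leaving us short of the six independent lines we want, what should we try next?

A shortfall tempts us to strengthen a step that may already be near its best. Adding guide cassettes would be our harder spin or faster enzyme, though only the pattern is shared. In Arabidopsis, at a locus already giving a few percent, extra cassettes can lower precise yield severalfold with no gain in cutting. Junction positives remain frequent, so we could adopt a worse construct unawares. Other laboratories' results are mixed, and the effect is only suspected in pennycress.

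1. Keep the single cassette and screen more plants. Another 300 should give about nine events.
2. Score an event as precise only if primers outside both arms give the correct full-length allele.
3. Reserve extra cassettes for poor loci, with precise rates around 0.5%.
4. Before switching, run the original alongside, measure indels, and compare precise counts by Fisher's exact test.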